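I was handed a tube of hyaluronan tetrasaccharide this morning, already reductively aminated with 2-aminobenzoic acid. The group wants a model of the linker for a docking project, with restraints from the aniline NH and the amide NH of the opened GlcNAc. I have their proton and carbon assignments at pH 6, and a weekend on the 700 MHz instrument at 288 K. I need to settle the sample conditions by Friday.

A rushed model from pH 6 data could make the tag look unconstrained simply because exchange had erased the aniline NOEs. Even pH 8 may be too low, and the amide probably tolerates more base than generic rates suggest. I'll take 1D spectra at 288 K from pH 6 to about 10, crowding the points above 8.5. My best guess is 9.4, though only one compound backs it. The NOESY goes wherever the poorer of my two NH signals is strongest. I'll extend the model to neutral solution only if proton and carbon shifts there match the pH 6 assignments.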